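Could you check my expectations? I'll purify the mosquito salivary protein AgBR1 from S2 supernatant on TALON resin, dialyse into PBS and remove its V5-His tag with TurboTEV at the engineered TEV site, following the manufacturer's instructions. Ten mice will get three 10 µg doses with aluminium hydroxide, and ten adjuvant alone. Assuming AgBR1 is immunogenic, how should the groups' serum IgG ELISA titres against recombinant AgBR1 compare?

Let's follow an AgBR1 molecule. It folds in the S2 secretory pathway, enters the medium, binds TALON through its His tag and leaves in imidazole. Dialysis puts it into PBS, and TEV then cuts at the engineered site under mild conditions. None of those steps or waits is likely to destroy a secreted protein. On aluminium hydroxide it may loosen somewhat, but it should still present plenty of its own epitopes to B cells, and many of those will be available again on the ELISA plate.

What if our molecule escapes cleavage? It then carries V5-His into the mouse, and some antibodies could recognize the tag. To mislead us, those would have to account for most of the signal, and the coating antigen would need to carry the tag too. We have a short peptide on a probably small uncleaved fraction, competing with a whole foreign protein of several hundred residues that we are assuming is immunogenic. The usual pass back over metal resin also removes uncleaved protein, free tag and the His-tagged protease. A tag response should therefore be minor, and an anti-V5 blot would show how much tagged material remains.

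Our molecule may also travel with traces of S2 protein that end up in both vaccine and plate. These could add some signal, but if AgBR1 dominates the gel, they are unlikely to explain a strong response.

So we should expect much higher IgG titres in the immunized mice, rising with boosting and probably dominated by IgG1 with this adjuvant. As a rough estimate, endpoint titres about two weeks after the third dose could be 10,000 to 100,000 or more, while adjuvant-only sera should stay near background at the lowest dilution. That difference can reasonably be read as an antibody response to AgBR1.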